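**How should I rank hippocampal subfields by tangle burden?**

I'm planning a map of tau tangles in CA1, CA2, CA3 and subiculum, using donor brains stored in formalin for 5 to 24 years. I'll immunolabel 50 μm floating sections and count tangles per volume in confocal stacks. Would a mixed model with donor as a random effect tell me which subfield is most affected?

That model is reasonable, provided the counts reflect the tangles present. Some antibodies and samples of long-fixed human hippocampus stain faintly or just at the surface after 72 hours in primary. If yours do, you would divide a partial count by the full volume, and the model would not repair that.

Pilot the stain across your donors. Use a 30-watt UV lamp on sections in PBS for 18–24 hours to cut autofluorescence, then primary for 72 hours at 4 °C in PBS with 0.3% Triton X-100 and 2% horse serum. Stay with one round wherever it labels well throughout.

Before excluding any weak donor, try replacing the primary twice, at the usual dilution and for 72 hours each time, ahead of the wash and secondary. Extra rounds improve labeling in such tissue without retrieval. Compare against adjacent one-round and no-primary sections, at the surface and halfway down, with settings locked. Keep three rounds if tangles show better against background, or else try retrieval or another tau antibody. Fit your model once mid-depth tangles are countable.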